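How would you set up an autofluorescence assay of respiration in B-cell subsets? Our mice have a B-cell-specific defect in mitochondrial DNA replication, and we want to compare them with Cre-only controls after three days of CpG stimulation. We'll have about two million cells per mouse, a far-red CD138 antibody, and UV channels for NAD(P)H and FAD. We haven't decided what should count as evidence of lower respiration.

Best answer: Bear in mind that your cells will have grown and differentiated with their defect in place. Most intuition about metabolic signals comes from interrupting a normal cell and looking straight away. A cell that has never had the full capacity may reach another steady state altogether, with the signal on the unexpected side of normal.

For you, that signal is FAD/(NAD(P)H+FAD). Acute inhibition lowers it, but activated B cells with impaired mitochondrial DNA replication can have a higher ratio than controls, with NAD(P)H stuck near its resting level. Taken alone, that would make your weaker respirers look stronger. The mechanism isn't established and experience varies among labs, so see whether it holds with your mice and stimulus.

Bring resting and stimulated cells of each genotype, compare like subsets, and make sure that the antibody alters neither UV channel. Give aliquots 45–60 minutes in assay medium with or without glucose, then acquire at one temperature, reporting both medians alongside the ratio. Next add oligomycin, titrating around 10 µM, and keep reading until NAD(P)H settles. The evidence you want is a clear rise in control cells and little or none in the matching mutant subset, even if its ratio starts high. Confirm that pattern with an oxygen consumption measurement.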